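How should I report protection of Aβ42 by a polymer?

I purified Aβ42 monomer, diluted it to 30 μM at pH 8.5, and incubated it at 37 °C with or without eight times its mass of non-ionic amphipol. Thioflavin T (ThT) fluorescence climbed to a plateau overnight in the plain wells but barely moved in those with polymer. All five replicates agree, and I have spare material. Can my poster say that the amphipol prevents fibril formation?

Best answer: Look at the samples by electron microscopy before printing that. ThT reports fibrils only when it can bind them, and monomeric Aβ42 can form abundant fibrils in non-ionic amphipol with very little fluorescence. The polymer may coat the fibrils and cover the dye's binding grooves. All five wells would share that error.

Your order of addition matters. When oligomers are made first in dodecyl phosphocholine, mixed with amphipol and stripped of detergent with adsorbent beads, the same polymer keeps them free of fibrils. Their trace looks much like yours, but you started from monomer, so even a small rise deserves suspicion.

1. Take samples with and without polymer at the same time, after the control has formed fibrils.
2. Dilute each to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate.
3. Compare fibril abundance over several fields, watching for particles stuck along the fibrils.
4. Image amphipol alone too. Its empty particles are roughly 5 nm spheres that can pass for trapped oligomers.
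5. If fibrils are plentiful, the dye is under-reporting. If they are absent, suppression is supported, and you can identify the soluble species by size exclusion chromatography plus NMR or limited proteolysis.
6. For a number, pellet the aggregates, assay the peptide without ThT, and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration).

You could also add polymer to finished fibrils. A prompt drop beyond that caused by dilution suggests interference, although a steady signal cannot exclude coating during growth.

The evidence for hidden fibrils is qualitative and covers narrow conditions. Coating is unproven, and the pelleting and late addition are suggested checks, so let your own grids decide. Until an independent method agrees, the poster should say only that ThT fluorescence was reduced.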